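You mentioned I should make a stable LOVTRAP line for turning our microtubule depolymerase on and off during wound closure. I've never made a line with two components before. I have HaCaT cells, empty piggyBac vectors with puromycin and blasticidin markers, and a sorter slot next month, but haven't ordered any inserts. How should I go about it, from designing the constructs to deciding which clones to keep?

Build it in two steps, anchor first, because excess anchor keeps the depolymerase sequestered in darkness. Plain TOM20-LOV2 tends to aggregate and may recapture poorly, leaving your enzyme on.

- Order TOM20-moxBFP-LOV2, with coiled-coil linkers flanking moxBFP, for the puromycin vector under CAG or EF1α, and mCherry-Zdk1-depolymerase for the blasticidin vector under weaker PGK. Avoid GFP and image moxBFP last, since imaging either triggers release. You'll also need transposase plasmid.

- Test Zdk1 at both ends of the enzyme transiently while running kill curves, roughly 0.5 to 2 µg/ml puromycin and 2 to 10 µg/ml blasticidin. Even this anchor may fail to recapture your cargo in many cells, so check them individually after your intended exposure and about 30 minutes of darkness.

- Nucleofect anchor and transposase at about 3:1, select for a week, then repeat with cargo. From then on, use foil and red light. Allow six to eight weeks including synthesis, so move your slot or use it for the anchor pool.

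- Sort single cells with moderately high anchor (405 nm) and low cargo into conditioned medium, with the 488 nm laser off if possible. Freeze a sorted pool as your fallback.

- Keep three clones with tubular mitochondria, no aggregates, parental microtubules and wound closure in darkness, and reversible microtubule loss under blue pulses. Confirm that cargo returns to mitochondria over repeated cycles.

Make a catalytically dead line alongside to control for illumination. If cargo-positive cells keep disappearing, switch to doxycycline-inducible cargo.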